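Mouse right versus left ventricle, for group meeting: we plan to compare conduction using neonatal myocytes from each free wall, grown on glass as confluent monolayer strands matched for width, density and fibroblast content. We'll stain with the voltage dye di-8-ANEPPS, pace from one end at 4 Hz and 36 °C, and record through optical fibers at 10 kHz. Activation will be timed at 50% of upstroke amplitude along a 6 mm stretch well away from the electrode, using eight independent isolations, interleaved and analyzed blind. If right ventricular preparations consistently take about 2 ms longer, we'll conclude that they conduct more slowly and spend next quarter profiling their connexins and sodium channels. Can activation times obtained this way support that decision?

For that decision, the extra 2 ms has to be measurable, reflect travel along the strand, and belong to the cells rather than the preparation. If these strands conduct at roughly 30 to 50 cm/s, crossing 6 mm takes 12 to 20 ms, so we're talking about a slowing of around 9 to 14%. At 10 kHz, 2 ms is twenty samples, which is easily resolved.

Could right ventricular cells simply take longer to fire after the stimulus? They could, but you're timing along a stretch well away from the electrode, so that delay drops out between recording sites.

What I'd press hardest is whether 50% of an optical upstroke really marks arrival. Each fiber averages over several cells, and the two populations might have different upstroke shapes. But a monolayer has no deeper tissue contributing signal, and any consistent offset from upstroke shape appears at both ends and cancels. Using fractional amplitude also removes differences in staining brightness. And the strand confines the wave to a known path, so a longer transit does mean a lower velocity.

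Then there's the preparation. Width, density and fibroblast content are matched, as are rate and temperature. The dye and illumination can affect conduction, but both groups get the same method, and interleaving spreads out day-to-day variation. A consistent difference across eight independent isolations, analyzed blind, would be hard to blame on a bad culture or selective reading.

Would slower conduction make connexins and sodium channels sensible targets? Timing alone won't identify the cause, and cell shape or resting potential could contribute. Still, coupling and sodium current are principal determinants of velocity, and investigating them is the purpose of next quarter's work.

So yes, a consistent 2 ms delay would support slower conduction in your right ventricular cultures and justify the profiling. I'd take the plan to group meeting as it stands.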